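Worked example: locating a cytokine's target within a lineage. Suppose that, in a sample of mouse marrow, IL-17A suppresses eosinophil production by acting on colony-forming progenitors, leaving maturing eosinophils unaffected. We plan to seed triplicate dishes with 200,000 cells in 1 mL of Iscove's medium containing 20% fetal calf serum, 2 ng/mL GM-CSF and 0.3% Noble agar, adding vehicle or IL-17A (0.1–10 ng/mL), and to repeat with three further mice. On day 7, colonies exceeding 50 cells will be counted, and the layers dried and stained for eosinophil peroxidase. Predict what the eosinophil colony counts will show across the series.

Let's start with what one colony represents. A progenitor immobilised in agar must survive and complete about six doublings to exceed 50 cells. Maturing eosinophils cannot divide that often, so their indifference to IL-17A does not dilute the readout. We are counting the compartment that we have supposed to be sensitive, and we expose it from the moment of plating. Whether a progenitor dies, arrests or slows enough to miss the size threshold, we lose a colony.

Could GM-CSF conceal this by supplying a strong survival and growth signal? To flatten the series, it would have to override IL-17A almost completely, even at 10 ng/mL. But 2 ng/mL is an ordinary colony-supporting concentration, and every progenitor assay needs a growth factor against which inhibition is measured. Nothing given suggests that GM-CSF specifically cancels this suppression. It might alter the size of the effect, but we have no good reason to expect it to erase it.

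Next we ask whether we can pick out the right colonies. GM-CSF mainly produces neutrophil and macrophage colonies, so the total alone would say little about eosinophils. Staining the dried layers for eosinophil peroxidase, under the usual cyanide-resistant conditions, resolves that. We might roughly expect a handful to a dozen or so eosinophil-containing colonies per control dish. That could blur a slight effect at the lowest dose, but substantial suppression should show across twelve dishes per condition.

We therefore predict that eosinophil colony counts will be highest with vehicle and will fall as IL-17A rises, perhaps changing little at 0.1 ng/mL and showing the clearest reduction at 1–10 ng/mL, where the effect may level off. The premise does not fix the depth of the fall, but the assay should reveal the suppression at the progenitor stage.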